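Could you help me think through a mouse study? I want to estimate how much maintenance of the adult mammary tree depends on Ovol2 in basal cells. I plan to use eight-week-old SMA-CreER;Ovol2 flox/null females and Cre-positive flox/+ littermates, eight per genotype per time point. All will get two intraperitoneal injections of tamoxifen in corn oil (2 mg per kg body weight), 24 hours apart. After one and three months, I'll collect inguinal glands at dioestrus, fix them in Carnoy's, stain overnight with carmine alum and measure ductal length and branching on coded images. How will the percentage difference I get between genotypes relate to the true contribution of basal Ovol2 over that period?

I'll start with what an inducible knockout needs in order to measure a gene's contribution: most target cells must lose the gene. At 2 mg per kg, a 20 g mouse receives just 40 micrograms per injection. Usual adult regimens give roughly 1 to 2 mg per mouse, so I wonder whether 2 mg per 20 g was intended. As written, this resembles a dose for sparse clonal labelling. Having only one floxed allele to remove helps, but I'd still expect most basal cells to keep Ovol2.

Next I ask whether the deleted fraction stays constant. That is reasonable in a non-renewing tissue, but mammary basal cells renew themselves, and side branches grow and regress over successive cycles. If Ovol2 matters, intact neighbours can replace the disadvantaged cells. Replacement might be slow after near-complete deletion, but here the escapers would start as the majority. By three months the gland could be almost entirely undeleted, precisely because the gene is important.

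Then there is the readout. Ductal length works well in pubertal glands, where ducts are still advancing. By eight weeks most of the tree is built, and carmine cannot show which cells maintain it. Scattered cell loss would barely change its outline.

So I expect the percentage difference to substantially underestimate any real contribution, and it could be near zero at both times even if basal Ovol2 is essential. I would first pilot roughly 50 to 100 mg per kg, with oil-only controls because tamoxifen itself alters mammary branching at such doses. I'd quantify the deleted floxed allele in sorted basal cells at about one week, one month and three months, allowing for the inherited null allele, and ideally follow a Cre reporter in both genotypes. Selective disappearance of mutant cells would reveal a requirement that whole mounts miss. Only if deletion starts and stays high would the morphological difference approximate the contribution you want.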